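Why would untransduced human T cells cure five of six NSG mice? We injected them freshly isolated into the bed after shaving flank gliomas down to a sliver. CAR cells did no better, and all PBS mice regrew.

Unexpanded human T cells can clear a tiny flank remnant without any CAR. The mechanism isn't settled, but you created a very high local effector-to-target ratio, in an inflamed wound, in a host that lets them expand. Alloreactivity may contribute, since a few percent of unmatched T cells can recognize the tumor's foreign HLA. With controls curing five of six, the CAR had no room to look better.

Xenogeneic activation against mouse MHC may have amplified this, so check for weight loss, fur loss and rising human CD3 counts in blood. Uneven surgery is less likely, but matters if the PBS mice were resected separately. Assign treatment after resection.

Look at your regression curves first, if you have imaging. CAR killing usually starts within days, whereas control regression tends to begin after a week. Then coculture that donor's T cells with the glioma for five to seven days, with and without HLA class I blockade, measuring proliferation and interferon gamma. An overnight assay can miss alloreactivity.

Next time, make tumor burden over days 2 to 8 your primary endpoint and cure secondary. Image after resection and every two days, confirming that window in a pilot with your product. Activate and expand the controls alongside the CAR cells for about five days, which matches them and may reduce background cures. Titrate both products, perhaps 0.3, 1 and 3 million cells, using two donors. Leave more tumor only cautiously, since a large remnant can defeat the CAR cells too. If controls still mask the effect, try knocking out TRAC in both products or B2M in the tumor.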